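A PCR product of 190 base pairs from Arctic seawater looks like one more species of the diatom *Pseudo-nitzschia*. It actually comes from another genus, which the supposedly specific primers also match. Counting it inflates diversity and shrinks every true species' share.

Chromatin researchers meet something similar when they track the silencing complex HUSH through its subunit MPP8. That protein also binds the genome without HUSH, so its signal can climb where the complex is disappearing. In both cases, a tool named for one target reports on two.

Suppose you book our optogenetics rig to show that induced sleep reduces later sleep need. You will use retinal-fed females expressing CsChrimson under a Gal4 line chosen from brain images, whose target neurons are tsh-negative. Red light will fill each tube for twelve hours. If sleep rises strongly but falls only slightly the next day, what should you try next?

Users usually ask for brighter light. We first ask about the selection tool, whose reach is known only where somebody looked. Such tools often capture other populations, whose contributions get credited to the target.

Your driver is the primer pair, and the ventral nerve cord could be the unexpected genus. With one heat-activated central complex driver, the later sleep loss probably comes from cord neurons, although brain neurons induce the sleep. For your line this is only a suspicion, but more light could strengthen a false rebound.

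Unlike a stray PCR peak, that contribution cannot be sorted out of the recording afterwards. Repeat with and without tsh-Gal80, which represses Gal4 in the cord, including parental controls for both. Confirm with GFP that cord labelling disappears and the target stays labelled. Record baseline, stimulation and a full recovery day, then test separately whether Gal80 changes each phase. If comparable sleep is induced but the dip vanishes, do not report it as homeostatic rebound.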